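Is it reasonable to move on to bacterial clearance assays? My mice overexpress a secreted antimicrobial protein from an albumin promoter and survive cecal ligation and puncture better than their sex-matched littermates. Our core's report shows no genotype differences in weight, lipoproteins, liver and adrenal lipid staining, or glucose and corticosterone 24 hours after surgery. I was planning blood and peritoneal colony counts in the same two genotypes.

Yes, go ahead with those two groups. A liver transgene can confound sepsis survival when it disrupts the HDL supply to the adrenals, as SR-BI overexpression can. Depleted stores and blunted corticosterone then make steroid and vehicle arms necessary in each genotype.

Your mice have normal lipoproteins, adrenal lipid and septic corticosterone, so that explanation is absent. Collect blood and peritoneal fluid at a fixed time before deaths begin, count colonies blind to genotype, and compare the burdens. Lower counts in transgenics would support better bacterial control.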